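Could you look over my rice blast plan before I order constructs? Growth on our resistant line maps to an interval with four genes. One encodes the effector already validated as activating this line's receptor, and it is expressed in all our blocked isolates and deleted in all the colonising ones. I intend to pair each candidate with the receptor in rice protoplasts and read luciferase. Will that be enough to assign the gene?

Yes, go ahead with the pairs. I would add wells testing rescue from effector-induced death if colonising isolates still expressed the recognised effector, because the interval might then encode a suppressor that pairs would miss. Your validated effector lies inside the interval, and its deletion already explains which isolates grow.

Run receptor alone, each candidate alone and each pair in the same preparation, balancing DNA with a neutral construct. Repeat with fresh protoplasts. A receptor-dependent drop in luciferase with that effector, together with the deletion pattern, supports ordinary recognition.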